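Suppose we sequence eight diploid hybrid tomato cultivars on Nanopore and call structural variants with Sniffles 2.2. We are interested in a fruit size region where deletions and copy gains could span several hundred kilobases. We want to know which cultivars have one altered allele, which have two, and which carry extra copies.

Every copy of a segment contributes reads, so local depth divided by diploid depth is about half the copy number. One, three and four copies give ratios near 0.5, 1.5 and 2.

A call must also survive the caller's filters. At human PRKN, default Sniffles can report one large deletion while its coverage filter discards a larger one on the other allele. Tomato could be affected too, so test the pipeline on a cultivar with a known large variant.

Since that deletion remains in the reads, calling the same alignment again with `--long-del-coverage 1.5 --long-dup-coverage 1.1` recovers it at PRKN. Run both settings here, and check additions, which might be spurious, against depth and junction reads.

Large gains at human SNCA raise depth yet stay uncalled after tuning or NGMLR realignment. If the caller itself is the limitation, more reads would probably help little. Optical genome mapping finds those gains.

It follows that calls must be reconciled with depth. Plot the region and its flanks, optically map any cultivar with a shift lacking a matching call, and compare genotypes only once every shift is explained.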